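Doubled NMR signals can appear after two pure amino esters are joined through a sulfamide by long heating with base. The base probably also removes and replaces protons at their stereocentres, producing an isomer that the chemist never intended. Conditions chosen for one task can act on any susceptible part of a molecule, and the analysis reports whatever they leave.

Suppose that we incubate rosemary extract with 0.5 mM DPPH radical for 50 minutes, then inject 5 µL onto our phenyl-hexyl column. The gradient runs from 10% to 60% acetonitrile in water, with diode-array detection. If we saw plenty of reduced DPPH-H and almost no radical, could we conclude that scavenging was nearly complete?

A reactive molecule here passes through a step trusted only to separate it. Such steps can convert part of a sample, so that the original reads low and a relative reads high. The column run corresponds to the heating with base, and DPPH-H to the unwanted isomer, so rosemary could receive credit for reduction that happened after injection.

On C18, water-rich gradients do consume DPPH, and can erase its peak even at 1 mM. On phenyl-hexyl this is a suspicion, which must be tested before concluding anything. The sulfamide calls for gentler chemistry, but DPPH loss can be outweighed by concentration.

1. Inject methanolic DPPH alone at 0.5 to 3 mM, in 0.5 mM increments, using the actual gradient and volume.
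2. Plot radical area at 517 nm divided by DPPH-H area at 330 nm against concentration.
3. Find where the ratio levels off, excluding detector saturation. One C18 system reaches this near 2 mM.
4. Assay above your own threshold, trying 2.5 mM first, with proportionally more extract.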